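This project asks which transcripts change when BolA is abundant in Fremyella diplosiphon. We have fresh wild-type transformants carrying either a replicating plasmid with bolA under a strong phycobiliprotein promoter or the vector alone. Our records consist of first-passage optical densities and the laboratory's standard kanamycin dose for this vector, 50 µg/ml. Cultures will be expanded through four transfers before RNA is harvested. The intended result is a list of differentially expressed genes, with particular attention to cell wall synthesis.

**Culture conditions will be fixed before sequencing.** The overexpressor may persist only at roughly a tenth of our standard dose, probably because stronger selection increases plasmid copies and makes BolA lethal. RNA from failing cultures would confuse regulation with cell death.

We will maintain stocks near 3 and 2 µg/ml while testing twofold dilutions from 50 to about 1.6 µg/ml, alongside plasmid-free cells. Existing optical densities will not determine the choice, because initial growth can exaggerate the usable dose about fourfold. A dose qualifies only if growth recurs through all four transfers, the plasmid remains, and centrifuged samples show no blue or pink supernatant from lysis. Prior evidence is slight, so this series takes precedence over our expectations.

**The comparison will use one shared dose.** Both strains will be grown at the qualifying concentration so that antibiotic exposure cannot explain their differences. Overexpressor cultures will be sequenced only after an immunoblot confirms elevated BolA. If plasmid-free cells survive that concentration, we will shorten the expansion and verify the plasmid at every transfer. We will then test for differential expression between the strains.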